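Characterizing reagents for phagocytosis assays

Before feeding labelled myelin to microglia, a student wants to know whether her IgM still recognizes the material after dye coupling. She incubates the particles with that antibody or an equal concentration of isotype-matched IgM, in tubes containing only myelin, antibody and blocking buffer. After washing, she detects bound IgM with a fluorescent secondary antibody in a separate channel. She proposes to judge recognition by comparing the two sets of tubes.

Her comparison is appropriate. An isotype baseline can mislead when living microglia take up myelin over many hours, because control IgM may push uptake below the vehicle level and flatter the test antibody. These tubes contain no cells, so there is no basal uptake to suppress. The isotype simply estimates nonspecific sticking.

She should subtract background, divide test signal by isotype signal in each independent repeat, and accept a ratio reliably above 1 as evidence of binding. Whether the antibody also increases uptake is a separate question, to be judged against vehicle.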